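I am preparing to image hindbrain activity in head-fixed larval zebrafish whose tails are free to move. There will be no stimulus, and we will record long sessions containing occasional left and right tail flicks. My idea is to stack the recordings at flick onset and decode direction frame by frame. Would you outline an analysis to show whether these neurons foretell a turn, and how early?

These data begin as one unbroken stream of fluctuating activity. The fish supplies the flick times, and trials exist only once you cut around them. Every frame in your stack is therefore chosen with knowledge of something that had yet to happen. A test of forecasting has to do without that knowledge.

1. Keep the continuous traces, and avoid smoothing or deconvolution that draws on later frames.
2. Mark regular times across each session, and summarize activity in a fixed window ending at each mark.
3. Give each window the direction of the next flick, however distant.
4. Train on long blocks and test on separate ones, keeping windows that share a flick on the same side of the split.
5. Score all test windows together. This matters most, since keeping only those near a flick, or binning by delay, rebuilds your stack.
6. Compare the score with a baseline given no neural signal, and with the stacked curve.

The first control to try afterward is a simulation with dynamics fitted to your traces and an independent gate permitting flicks, stacked in the same way. Shuffling directions cannot replace it, because shuffling also erases the separation that stacking creates. A matching simulation does not rule out prediction, as the fit could reproduce a predictive rise too.

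Why would stacking separate the directions early? In a stationary, unbiased random walk that acts only when a rare, independent gate finds it at either end of a line, left and right trials must finish apart. A slow walk was also near those ends shortly beforehand, so it is decodable then, although its position at an arbitrary moment says nothing about the next action. In fish, the size of this contribution has yet to be pinned down, and a slow turning bias could truly forecast direction.

Conclude that the neurons predict turns if the regular windows beat the baseline. If only the stack decodes, report classification and leave its onset uninterpreted.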